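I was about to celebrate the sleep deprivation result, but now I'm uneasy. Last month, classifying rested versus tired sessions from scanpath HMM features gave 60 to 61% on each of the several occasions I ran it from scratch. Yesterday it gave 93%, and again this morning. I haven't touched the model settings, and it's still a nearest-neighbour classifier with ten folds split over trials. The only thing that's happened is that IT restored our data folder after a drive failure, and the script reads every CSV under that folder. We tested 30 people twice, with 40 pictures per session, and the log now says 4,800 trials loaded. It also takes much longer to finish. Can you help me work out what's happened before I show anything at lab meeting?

The restore has almost certainly left two copies of your data. You should have 30 × 2 × 40 = 2,400 trials, and you're loading exactly double. With ten folds, about 90% of test trials have their twin in the training set, where a single nearest neighbour gives the right label automatically. Getting 60% on the rest would put you around 96%, close to your result. It explains the longer runtime too.

Print the loaded paths and count entries for each participant, session and picture. Look for a nested backup folder or renamed copies, and compare file hashes before moving anything. If the paths look right, check for repeated rows or a combined export. Then load from an explicit file list, assert that there are 2,400 unique trials, clear any cached features and refit. You should be back near 60%.

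Before lab meeting, also change the folds to hold out whole participants, using GroupKFold with both sessions kept together. Splitting over trials lets the classifier recognise a session from quirks such as calibration, so even 60% may be optimistic. Fit scaling and any shared HMMs on the training folds only.

Present that grouped score, tested against about 1,000 permutations that randomly swap each person's rested and tired labels. If it falls to chance, paired comparisons of session-averaged features may still reveal an effect.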